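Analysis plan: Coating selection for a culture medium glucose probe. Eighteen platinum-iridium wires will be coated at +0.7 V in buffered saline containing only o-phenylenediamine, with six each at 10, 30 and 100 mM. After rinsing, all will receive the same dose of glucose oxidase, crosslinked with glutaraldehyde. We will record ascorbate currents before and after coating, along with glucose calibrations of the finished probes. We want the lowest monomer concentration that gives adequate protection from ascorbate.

The enzyme goes on after the polymer has formed, so its loading is set by the crosslinking step. Monomer dilution becomes a concern when glucose oxidase must be trapped in the growing film. In that case a dilute bath can seal well yet capture little active enzyme, although laboratories differ on this. Our deposition baths contain no enzyme to capture, so we will run an ordinary barrier comparison without adding a 300 mM group.

For each wire, permeability will be calculated as coated current divided by bare current at 1 mM ascorbate. We will repeat the measurement at the lower concentration expected in the medium, because the response is nonlinear. Individual values, group means and standard deviations will be reported.

We will choose the lowest monomer concentration that consistently gives permeability of about 0.3% or less at 1 mM and also blocks adequately at the medium's concentration. The film is self-sealing, so 10 mM may well suffice. The scheduled glucose calibrations will confirm that the finished probes respond adequately over the working range.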